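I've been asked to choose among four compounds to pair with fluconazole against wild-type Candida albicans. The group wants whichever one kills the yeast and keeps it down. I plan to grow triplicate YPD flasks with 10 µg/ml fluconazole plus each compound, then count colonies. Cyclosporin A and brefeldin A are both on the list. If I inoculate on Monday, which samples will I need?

Tuesday's sample won't settle this. Cyclosporin and brefeldin look alike after a day with fluconazole, yet by day three the cyclosporin cultures are growing again while the brefeldin cultures stay down. I could easily pick a partner whose effect fades.

So I'll plate washed cells on drug-free agar at 0, 24, 48 and 72 h, even from clear flasks. Tuesday's counts get their own column as early killing. I'll recommend the compound with the fewest viable cells in Thursday's 72 h sample, calling a tie among any that are undetectable.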